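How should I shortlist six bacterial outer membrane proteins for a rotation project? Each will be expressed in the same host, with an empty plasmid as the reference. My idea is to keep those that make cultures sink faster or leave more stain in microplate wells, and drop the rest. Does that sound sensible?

Give the apparent negatives a pellet-rolling test before dropping them. Centrifuge each beside the reference at equal volume and density, leave the pellets whole in their liquid, and roll for two hours while reading supernatant OD600. Finally, resuspend to make sure the tubes hold equal totals.

Your screen would reject two adhesins known to slow pellet breakup in a particular Photobacterium damselae strain, since they alter neither readout detectably. How widely that applies is unknown. Shortlist any protein that reliably delays the rise in OD600, giving resistance to dispersal as your reason.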